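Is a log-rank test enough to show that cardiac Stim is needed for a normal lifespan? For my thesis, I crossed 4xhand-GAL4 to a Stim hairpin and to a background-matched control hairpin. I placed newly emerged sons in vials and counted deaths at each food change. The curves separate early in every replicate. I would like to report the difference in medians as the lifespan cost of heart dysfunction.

No, because the test cannot tell you why they died. Stim or Orai knockdown with that driver also deforms wings, probably through hand expression in wing hearts, and can exaggerate the cardiac deficit roughly 2.5-fold. Normal-winged controls do not account for this. Start again, cutting both wings off every knockdown and control fly on the day it ecloses, and report the difference between those medians. Verify it using tinC-GAL4, which does not affect wings. Evidence for the inflation's size is limited, so keep intact groups to measure yours.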